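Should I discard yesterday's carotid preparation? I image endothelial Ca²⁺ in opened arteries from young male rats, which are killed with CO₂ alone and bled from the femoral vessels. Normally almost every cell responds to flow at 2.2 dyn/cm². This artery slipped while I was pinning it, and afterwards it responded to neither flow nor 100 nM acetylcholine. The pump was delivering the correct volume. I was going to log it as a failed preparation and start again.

Yes, discard it. A missing flow response can come from the euthanasia agent when rats receive certain pentobarbital products, such as Pentoject. In that case the suppression survives washing, and the cells still respond to acetylcholine. Your rats received only CO₂, so there is no barbiturate to blame or to validate.

Losing both responses points to ordinary damage or poor dye loading, and the slip makes damage likely. Record the exclusion, check your dye, and pin the next artery without touching its inner surface. Your euthanasia procedure can stay as it is.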